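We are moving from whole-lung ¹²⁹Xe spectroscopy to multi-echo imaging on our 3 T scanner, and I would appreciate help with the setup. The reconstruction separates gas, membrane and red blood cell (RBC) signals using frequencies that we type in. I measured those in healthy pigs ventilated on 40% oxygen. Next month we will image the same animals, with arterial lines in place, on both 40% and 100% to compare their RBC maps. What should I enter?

The usual choice is one frequency table for both conditions, since arterial blood is already saturated, but this can misassign signal between your RBC and membrane maps. The pig RBC resonance moves downward with oxygenation, the reverse of human blood, and apparently does not stop at saturation. With the membrane stationary, expect their spacing to contract from about 12 to 10 ppm, a change of roughly 70 Hz on your scanner.

Draft a table for each condition using RBC shift ≈ 208.8 − 0.01 × (PaO₂ − 180) ppm, where PaO₂ is arterial oxygen pressure from about 180 to 390 mmHg. This is only a tentative estimate for healthy pigs, so replace it with measurements on the day.

Randomize the order, match inflation and withhold gadolinium. After about 20 minutes on each mixture, take a blood gas and a short spectrum, then image. Fit that spectrum using your own pig starting values and enter the resulting frequencies. Verify that the membrane has moved only around 0.1 ppm. Finally, regress RBC shift on PaO₂ to plan later sessions.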